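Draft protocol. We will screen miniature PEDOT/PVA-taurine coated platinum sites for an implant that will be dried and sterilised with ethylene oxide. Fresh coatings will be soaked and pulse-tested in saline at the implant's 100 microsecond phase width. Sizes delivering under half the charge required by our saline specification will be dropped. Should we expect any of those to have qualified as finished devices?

Comments. A mismatched pulse width could reject sites unfairly, but yours matches the implant's. The screen does judge unfinished parts, which matters whenever finishing could reverse a verdict. Drying and sterilisation tend to reduce this coating's injection limit, so fresh readings flatter it.

You are only rejecting sizes, however, and a further loss cannot rescue one that already falls far short. Expect none to have qualified, and screen them unsterilised.

1. Soak in buffered saline for 24 hours.
2. Raise the current until cathodic polarisation, excluding access voltage, reaches −0.6 V against Ag/AgCl.
3. Multiply by phase width, and drop sizes giving under half the required charge.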